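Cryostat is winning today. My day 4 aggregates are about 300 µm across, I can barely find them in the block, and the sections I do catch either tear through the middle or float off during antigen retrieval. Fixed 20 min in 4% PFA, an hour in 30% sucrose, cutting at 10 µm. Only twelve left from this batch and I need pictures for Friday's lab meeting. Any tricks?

My best bet is too little sucrose for the tearing, and poor slide adhesion plus harsh retrieval for the floating. Both are fixable by Friday. Try the changes on three aggregates and keep the other nine in reserve.

Your fixation is reasonable, but leave them in 30% sucrose overnight at 4°C, then give them 30 minutes in 1:1 sucrose and OCT before embedding in pure OCT. Remove as much carried-over liquid as you can, because a sucrose pocket cuts badly. To find them, tint the aggregates briefly with a little tissue marking dye, or colour the surrounding OCT with food dye. Cluster them at the bottom of a small mould, mark the spot and freeze on dry ice.

Let the block equilibrate for 30 minutes at about -20°C, use a fresh stretch of blade and cut slowly at 12 to 14 µm. Tears that always line up with one spot on the blade mean a nick, shattering means the block is too cold, and bunching means it's too warm. Holes confined to the aggregate suggest ice damage or a dead core. You'll only get about 20 sections through each one, so collect everything once you're close and check under a microscope as you go.

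Use fresh Superfrost Plus or similar slides, and dry them for at least an hour at room temperature or 37°C. Then try skipping retrieval, since many antibodies don't need it after 20 minutes in PFA. If yours does, postfix the slides for 10 minutes and use citrate at 70°C for 20 minutes instead of boiling.

As insurance, start three of the reserves as whole mounts today. Permeabilise and block in 0.5% Triton with serum for a few hours, then give primary and secondary antibodies a night each, with long washes. Clear in glycerol, mount with a spacer and image by confocal. Even the outer layers should give you a good picture for lab meeting.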